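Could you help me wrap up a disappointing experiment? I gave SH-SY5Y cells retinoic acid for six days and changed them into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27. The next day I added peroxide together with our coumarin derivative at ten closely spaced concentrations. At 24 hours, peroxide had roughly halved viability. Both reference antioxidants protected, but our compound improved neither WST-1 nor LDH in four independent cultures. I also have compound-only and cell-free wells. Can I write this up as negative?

Yes, provided the routine checks hold. I would hesitate over a negative obtained only in DMEM with 1% serum, which can mask a protectant even while N-acetylcysteine performs normally. The remedy is to put the cells into Neurobasal-A with antioxidant-free B27 a day ahead. Yours were already there, so you can analyze the plates you have without adding a medium comparison.

1. Look at the cell-free wells first. Confirm that the coumarin does not alter either assay's signal, and subtract the appropriate backgrounds.
2. Compare the compound-only wells with vehicle. Flag any toxic concentrations, because harm at those doses could cancel a benefit.
3. Confirm that every run shows clear injury and rescue by your references. Losing about half the viability leaves ample room to see an improvement.
4. For each run, dose and readout, compute percent protection as 100 × (coumarin with peroxide − peroxide alone) / (vehicle − peroxide alone). The same expression serves for LDH, where rescue makes both differences negative.
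5. Average replicate wells within each culture, then calculate means and 95% confidence intervals across the four cultures. If you test each dose against peroxide alone, adjust for multiple comparisons.
6. Compare the upper confidence limits with the smallest benefit you would pursue. If they fall below it, stop work on the compound in this assay. If they extend well above it, you need more replication for a firm answer.
7. Plot the whole concentration range with the controls, and state the medium, peroxide dose, injury level and simultaneous addition.

Your conclusion can be that no protection was detected in differentiated SH-SY5Y cells in this medium at this injury level. Keep it that specific, since a compound that fails in this line may behave differently in primary neurons or against another insult.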